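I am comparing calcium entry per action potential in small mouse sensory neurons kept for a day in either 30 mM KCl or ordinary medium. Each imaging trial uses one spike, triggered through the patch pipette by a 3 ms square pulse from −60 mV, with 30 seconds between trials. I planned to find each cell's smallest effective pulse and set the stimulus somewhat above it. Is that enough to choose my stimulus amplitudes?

Yes, that is enough. A search that ends at the first spike causes trouble when it is used to judge overall excitability. Fast pulses can beat sodium channel inactivation, leaving threshold looking normal in a cell that can no longer fire repeatedly or respond to gradual input. That question calls for ramps and long, stronger steps. Your trials each use one spike from a brief pulse, and you are calibrating with exactly that pulse, so the search measures just what you need.

Hold at −60 mV and increase the 3 ms pulse until it fires the neuron consistently. Set the working amplitude roughly 20 to 50 percent higher, using the same margin in both groups. Try it several times at your 30 second interval before imaging.

Record voltage throughout, and verify that every analyzed trial contains exactly one action potential. Recheck the threshold if the recording drifts. Save the waveforms as well, because prolonged depolarization can narrow the spike, and spike width influences how much calcium enters.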